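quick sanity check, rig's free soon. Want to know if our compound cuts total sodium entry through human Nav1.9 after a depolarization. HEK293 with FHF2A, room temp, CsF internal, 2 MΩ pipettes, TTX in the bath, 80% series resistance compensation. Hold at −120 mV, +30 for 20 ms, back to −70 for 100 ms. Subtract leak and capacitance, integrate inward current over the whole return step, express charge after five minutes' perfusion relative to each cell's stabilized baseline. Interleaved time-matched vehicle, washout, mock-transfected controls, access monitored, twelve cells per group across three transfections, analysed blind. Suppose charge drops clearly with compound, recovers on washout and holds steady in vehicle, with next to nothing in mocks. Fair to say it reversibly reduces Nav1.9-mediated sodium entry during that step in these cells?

The amplifier records net current from any source, so I first want to know what besides Nav1.9 could supply inward charge at −70 mV. HEK293 cells have some endogenous sodium channels, but TTX suppresses the sensitive ones, and internal caesium removes most potassium current. Chloride efflux or a nonselective conductance could look inward, yet either should also appear in the mocks. With next to nothing there, Nav1.9 is much the likeliest source, and sodium is the carrier in an ordinary bath. Its notoriously poor expression is a feasibility problem that a clear baseline current would already have answered.

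Could charge fall with an inactive compound? Nav1.9 currents change after break-in, and fluoride shifts their gating, but stabilized baselines, steady time-matched vehicle and recovery on washout argue strongly against drift or rundown. Deteriorating access could distort the current, but you monitor it and use low-resistance pipettes with compensation. Small subtraction errors accumulate over 100 ms, although the mocks show how little charge that procedure leaves behind, making it an unlikely source of a clear, reversible drop.

I also wonder whether a smaller current could conceal greater total entry. A compound that lowers the tail peak while slowing closure could do that, but you integrate the whole return step, so both amplitude and duration are counted. The fixed voltage keeps the driving force comparable. Less charge could reflect pore block, reduced opening during the prepulse, more inactivation or faster deactivation, and every one of those would still mean less sodium entering during the measured interval. Fluoride, room temperature and FHF2A may limit extrapolation to neurons, but your wording makes no such extension, nor does it cover entry during the prepulse or after the return step.

Given those results, I think the risk of a misleading reading is low, and I would go ahead as planned. I would be quite confident saying that the compound reversibly reduces Nav1.9-mediated sodium entry during that step in these cells.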